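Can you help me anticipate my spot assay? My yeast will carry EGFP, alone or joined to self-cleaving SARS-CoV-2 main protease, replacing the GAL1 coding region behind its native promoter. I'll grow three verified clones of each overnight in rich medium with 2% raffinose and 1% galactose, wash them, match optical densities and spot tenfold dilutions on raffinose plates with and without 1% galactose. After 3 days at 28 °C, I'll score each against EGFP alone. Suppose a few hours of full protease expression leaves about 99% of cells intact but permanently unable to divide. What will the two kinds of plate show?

If I imagine this assay misleading me despite verified clones and healthy EGFP controls, I end up back at the overnight culture. It contains 1% galactose, and raffinose doesn't repress the GAL1 promoter, so the protease is fully induced before spotting. Losing GAL1 doesn't prevent that, because Gal3 still senses galactose. Arrested but intact cells scatter light, so matching optical densities hides the damage, and washing cannot undo it.

Could the insertion itself impair growth? I doubt it matters, since both strains lack GAL1 and can use raffinose. Any promoter leak is also tiny beside a night of full induction.

I therefore expect the protease strain to look poor on both plates. Without galactose, it should trail EGFP by roughly two tenfold dilutions, with survivors forming ordinary colonies. With galactose, those survivors are induced again, leaving little or no growth beyond occasional escape mutants, which could narrow both gaps if they expand overnight. EGFP alone should grow well on both. To get a true uninduced control, I'd preculture in raffinose without galactose. The strains should then match on raffinose and differ sharply only on galactose.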